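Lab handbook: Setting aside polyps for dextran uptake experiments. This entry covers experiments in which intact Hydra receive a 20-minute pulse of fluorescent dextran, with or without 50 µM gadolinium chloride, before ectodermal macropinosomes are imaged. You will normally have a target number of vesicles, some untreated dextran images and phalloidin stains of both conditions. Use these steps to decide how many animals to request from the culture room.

1. Count filled vesicles per untreated animal over your intended imaging area, because retained dextran reports completed engulfment.
2. Divide your target by that count, and request this many animals for each condition. Gadolinium markedly increases cups but gives no detectable gain in filled vesicles under these conditions.
3. Leave phalloidin counts out of the calculation, because stalled or abortive cups can raise them without delivering cargo.
4. Request fewer animals only after a replicated dextran pilot shows a gain. The existing uptake evidence is thin and leaves room for a modest change.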